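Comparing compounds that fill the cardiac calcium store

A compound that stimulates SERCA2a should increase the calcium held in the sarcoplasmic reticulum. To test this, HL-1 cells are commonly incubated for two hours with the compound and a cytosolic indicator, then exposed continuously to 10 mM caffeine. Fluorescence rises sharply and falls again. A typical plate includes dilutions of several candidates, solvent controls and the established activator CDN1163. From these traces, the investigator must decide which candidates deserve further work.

Read both the height and the fall of each trace. Height reflects stored calcium. With RyR2 held open by caffeine, the fall mainly reflects export by the Na⁺/Ca²⁺ exchanger (NCX), so SERCA activation need not change it.

It is tempting to define the CDN1163 response as 100%. However, CDN1163 also slows the fall, by tenfold or more at high doses. Lingering calcium inflates the area and late signal, and may add an unknown amount to the peak. Cleaner activators can look weak beside such a standard. Proceed as follows instead.

1. Pilot the top CDN1163 dose to choose a recording length, allowing two to three minutes. Collect 10 s of baseline and read at intervals of 2 s or less.
2. Subtract baseline from peak to obtain ΔF. Express it as a percentage of the mean vehicle ΔF on that plate. About 150% can be a useful response.
3. For every well, measure the time from the peak to baseline + ΔF/2. If the trace never gets there, report this half-decay as a lower bound.
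4. Confirm that CDN1163 increases amplitude with dose, which shows that the plate responds.
5. Plot amplitude and half-decay against dose, and mark strongly slowed doses as confounded. Twice the vehicle half-decay is an unvalidated starting threshold, to be adjusted for replicate scatter.
6. Rank candidates by maximal amplitude and EC₅₀ using the remaining doses. Omit EC₅₀ when there is no plateau, and list bell-shaped curves separately.

Confirm hits by measuring thapsigargin-sensitive, NADH-coupled ATPase activity in cardiac microsomes, where potency and order may differ.

Evidence for the slowing is limited to narrow conditions, so check its size in your own cells. A claim of NCX inhibition requires direct measurement. This reading of decay does not hold during pacing or caffeine washout, when SERCA also clears calcium.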